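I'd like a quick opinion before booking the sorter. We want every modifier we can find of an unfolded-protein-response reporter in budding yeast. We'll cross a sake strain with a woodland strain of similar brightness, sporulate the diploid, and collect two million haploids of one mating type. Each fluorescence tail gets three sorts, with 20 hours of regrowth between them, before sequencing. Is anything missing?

My concern is that the unit you score contains smaller units that needn't agree. Lumping those together can flatten an effect or even reverse it. Behavioural researchers face this when attentive mice switch sides after an error, but spells of stubbornly choosing one side mask that tendency in the overall average.

Your haploids inherit long parental tracts. An allele that boosts the reporter may be masked by a nearby one that damps it, and all three sorts will act on their balance. You could dismiss a region containing two real modifiers.

I would recombine further before selecting anything. This can lengthen the list of loci as well as tighten their intervals, probably because counteracting neighbours hide much of the variation. Isolate spores, mate them randomly in bulk and sporulate, then repeat, keeping the population large. If the schedule is tight, give up the second and third sorts before either meiosis. Not every laboratory sees a gain, so carry a one-meiosis sample through identical sorting, and check that any additional peaks recur in an independent replicate.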